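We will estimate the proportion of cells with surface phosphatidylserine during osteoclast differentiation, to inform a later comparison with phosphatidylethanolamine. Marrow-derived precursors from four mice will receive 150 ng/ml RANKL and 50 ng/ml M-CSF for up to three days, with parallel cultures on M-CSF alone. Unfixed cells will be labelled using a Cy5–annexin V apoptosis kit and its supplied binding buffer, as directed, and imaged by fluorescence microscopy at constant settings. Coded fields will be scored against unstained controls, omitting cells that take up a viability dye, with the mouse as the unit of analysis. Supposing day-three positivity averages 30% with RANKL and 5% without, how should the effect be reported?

My first thought is whether annexin could miss exposed phosphatidylserine. It needs calcium, but the supplied binding buffer provides that, and unfixed cells retain their accessible surface. With 30% staining, general detection failure is implausible, although faint or transient exposure could go uncounted.

Next I wonder about apoptosis, since early apoptotic cells also exclude viability dyes. To explain the difference, roughly a quarter of the RANKL-treated cells would have to be dying at once. With M-CSF present at day three, that seems unlikely, and fusing precursors can expose phosphatidylserine without dying. Morphology and a caspase stain would support that distinction.

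Fusion also changes the denominator, because several precursors become one cell, so I'd show mononuclear and multinucleated cells separately as well. That affects interpretation without invalidating the proportion.

I'd report that, on day three, 30% of dye-excluding cells were annexin V-positive with RANKL plus M-CSF, against 5% with M-CSF alone, an increase of 25 percentage points, or sixfold. I'd show the four paired mouse values and a confidence interval for their difference. I'd describe this as more cells with detectable surface phosphatidylserine during differentiation, and use the same scoring rules for phosphatidylethanolamine.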